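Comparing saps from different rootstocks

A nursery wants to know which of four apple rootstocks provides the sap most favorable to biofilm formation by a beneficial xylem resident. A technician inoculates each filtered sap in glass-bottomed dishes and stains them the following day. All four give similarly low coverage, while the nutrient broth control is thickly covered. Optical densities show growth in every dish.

Differences among saps can stay hidden when the surface limits attachment. Vessels have cellulose-rich walls, and imitating them can increase coverage severalfold without extra nutrients. The saps should therefore be compared on a carboxymethyl cellulose (CMC) film.

To sodium CMC (10 mg/mL in 0.1 M MES, pH 5.5), add one-third volume of ethanol and one molar equivalent of DMTMM. After 15 minutes, add 0.7 equivalents of dopamine hydrochloride, which provides the anchor. Stir for 24 hours at room temperature, protected from light. Dialyze for two days in 1% NaCl and three in water, then lyophilize.

Prepare aqueous solutions at 0, 5, 10 and 20 mg/mL, adding 20 µL of 1 M NaOH per mL. Leave these in the dishes overnight at 37°C, rinse three times, and confirm the film with Calcofluor White.

Repeat the cultures, imaging at least ten fields per condition. Because CMC may retain crystal violet, compare rootstocks at the concentration that best separates cultures from uninoculated dishes. Evidence remains sparse, and any gain could reflect wettability or dopamine rather than cellulose.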